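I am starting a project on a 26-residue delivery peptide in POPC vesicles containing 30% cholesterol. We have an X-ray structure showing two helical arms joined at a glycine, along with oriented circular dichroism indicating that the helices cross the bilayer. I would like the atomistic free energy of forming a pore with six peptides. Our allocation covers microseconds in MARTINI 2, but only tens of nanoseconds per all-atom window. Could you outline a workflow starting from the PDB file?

Your most consequential choice comes first: override the PDB-derived secondary structure and declare all 26 residues helical. Your spectra describe the membrane state you want to model. If the glycine becomes a turn, the arms can fold together and lodge in the pore as a U. Escape can take microseconds, far beyond your all-atom budget, leaving a steady-looking result that is tens of kJ/mol higher. The glycine regains its flexibility once the model is atomistic.

Then work through these stages.

1. Divide a transmembrane cylinder into slices, 0.2 nm for MARTINI and 0.1 nm for all-atom runs. The coordinate ξ is the smoothed fraction holding water or phosphates. Pick slice counts that give ξ ≈ 0.2 for your flat bilayer without peptides.
2. Bind all six peptides to one face. Pull to ξ = 0.7 in 50 ns using 30,000 kJ/mol, then wait 5 µs. With so much cholesterol, do not shorten this wait. If none moves into the defect, retry at 0.725.
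3. Widen to ξ = 1 by about 0.1 at a time, pausing 500 ns per stage.
4. Space windows 0.05 apart up to 0.7 and 0.025 apart afterwards. Backmap after equilibrating each for 500 ns.
5. Collect about 50 ns per window, restrained at 5,000 kJ/mol up to 0.7 and 10,000 kJ/mol beyond. Exclude the first 10 ns from the weighted histogram analysis.
6. Produce three replicas from scratch and a bilayer-only reference.

Record how many pore peptides span or form a U, both before and after backmapping. Look for settled tilt angles and a profile that flattens as lining starts.

Support comes from one peptide and one force-field pairing, the energies lack experimental validation, and findings elsewhere are mixed. If your allocation permits, check with a separately reported glycine-hinged run. Make that your main model only if evidence shows sharp bending inside pores.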